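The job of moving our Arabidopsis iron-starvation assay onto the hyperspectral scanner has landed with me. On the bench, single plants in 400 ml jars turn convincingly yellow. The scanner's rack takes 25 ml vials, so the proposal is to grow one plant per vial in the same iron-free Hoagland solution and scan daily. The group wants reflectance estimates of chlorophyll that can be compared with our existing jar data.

One plant per vial sounds uncrowded, but supply is concentration × volume ÷ plant number, so it equals sixteen plants per jar. Iron-starved roots import manganese and zinc, which seem to drive part of the yellowing. With one sixteenth as much of each, I should expect greener leaves, and might wrongly blame the scanner. I will keep the 400 ml jars and full-strength manganese and zinc, and adapt the rack. Since I am extrapolating from shared containers, I will also check a few vials by chlorophyll extraction.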